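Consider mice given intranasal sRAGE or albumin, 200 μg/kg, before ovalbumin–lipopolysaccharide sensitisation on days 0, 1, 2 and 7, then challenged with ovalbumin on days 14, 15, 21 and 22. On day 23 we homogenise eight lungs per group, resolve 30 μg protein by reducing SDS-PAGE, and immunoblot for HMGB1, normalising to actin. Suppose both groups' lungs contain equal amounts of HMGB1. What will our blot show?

Let's imagine that we get a weaker HMGB1 band in the sRAGE group, with tidy actin bands, even though the lungs contain equal amounts. Which step could have fooled us?

We might first suspect that sRAGE binds HMGB1 and covers the antibody's epitope. For that to matter, a substantial fraction of the HMGB1 would have to remain bound when we probe the membrane. But the interaction is non-covalent, and SDS and reducing agent unfold the proteins and separate them before they migrate according to their own sizes. The amounts are also against it. A mouse of roughly 20 g receives about 4 μg per dose, and the last dose comes some sixteen days before harvest. Little should remain, while the homogenate contains the large intracellular HMGB1 pool of the whole lung. Masking could matter in a native assay soon after dosing, but we can dismiss it here.

Next we can work back to the denominator. If sRAGE changes inflammation, it could change the mix of cells and plasma protein in our 30 μg, and therefore the actin signal. To create a convincing difference, actin would need to shift substantially relative to HMGB1. Both are abundant in resident and infiltrating cells, and normalising to actin largely corrects for dilution by plasma protein, so we would expect only a small effect. A total-protein stain would reveal a large shift in actin.

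We should therefore see an HMGB1 band at roughly 25–30 kDa with similar intensity in both groups, and an actin-normalised sRAGE-to-albumin ratio near one, within the scatter between mice. That would correctly report equal total lung HMGB1. It would leave open whether sRAGE had altered the release or activity of extracellular HMGB1, because homogenising pools that fraction with the intracellular protein.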